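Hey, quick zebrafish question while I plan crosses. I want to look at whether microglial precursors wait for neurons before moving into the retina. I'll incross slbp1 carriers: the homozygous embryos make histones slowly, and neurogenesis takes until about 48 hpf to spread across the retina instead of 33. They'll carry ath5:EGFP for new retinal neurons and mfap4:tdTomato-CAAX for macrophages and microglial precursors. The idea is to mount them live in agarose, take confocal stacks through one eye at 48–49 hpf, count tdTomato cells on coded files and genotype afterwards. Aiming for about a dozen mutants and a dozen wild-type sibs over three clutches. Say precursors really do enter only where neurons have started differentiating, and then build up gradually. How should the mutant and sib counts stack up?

Your mutation acts throughout the embryo, so it could reduce macrophage supply as well as delay neurons. However, primitive macrophages arise early, after few divisions and with help from maternal stores, and the eye recruits only a small share of them. A shortage would have to be substantial to mimic a roughly 15-hour delay, which I think unlikely. A quick tdTomato count over the yolk or tail would check both supply and reporter expression.

The membrane label also outlines processes and marks macrophages around the lens and hyaloid vessels. Counting those could dilute the difference, so score cell bodies within the neural retina separately, using the EGFP channel and tissue outline as guides.

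As for handling, brief agarose mounting and anaesthesia should hardly change numbers accumulated over many hours. Eye pigment can hide cells by 48 hpf, and PTU, if you use it to prevent that, can slightly shrink the eye. Treat all sibs alike and neither should produce a large mutant deficit.

On your hypothesis, mutants should have clearly fewer retinal precursors than wild-type sibs, though not necessarily none. Their neurogenesis will have spread by imaging time, but the sibs have had roughly 15 more hours to accumulate cells, and gradual entry won't erase that lead. Mutant counts should resemble those of wild types in the low-to-mid 30s hpf. Only a quarter of the cross will be mutant, so plan on imaging about 50 double-labelled embryos, staggered to keep within your one-hour window.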